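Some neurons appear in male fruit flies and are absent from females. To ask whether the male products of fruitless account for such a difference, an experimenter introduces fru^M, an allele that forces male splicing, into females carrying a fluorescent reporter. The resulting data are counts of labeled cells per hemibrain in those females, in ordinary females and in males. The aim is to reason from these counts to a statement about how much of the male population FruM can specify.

Test sufficiency with fru^M placed over the fru^4-40 deficiency, and group the counts by both fru alleles. This follows from how a count arises.

Approximately, observed cells = cells specified × fraction detected. If specification in females depended only on the number of FruM-producing copies, fru^M/+ and fru^M/fru^4-40 would be equivalent, since each has one. For Tk-GAL4 neurons, however, only the latter reaches the male number. One copy is not inherently too little, because +/fru^4-40 males also have normal neurons. The second allele is therefore a variable, and a simple outcross can understate what FruM specifies. The mechanism is unsettled, so check other cell classes by counting both female genotypes.

It follows that a label inserted in fru can affect both factors. Since fru^FLP is hypomorphic, use an outside recombinase such as Otd-nls:FLPo. Protect detection by staining for FruM and recording dim cells.

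Finally, allele effects need their own controls. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males and ordinary females, then apply ANOVA with Tukey's test. Suspect doublesex when a deficit persists over the deficiency.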